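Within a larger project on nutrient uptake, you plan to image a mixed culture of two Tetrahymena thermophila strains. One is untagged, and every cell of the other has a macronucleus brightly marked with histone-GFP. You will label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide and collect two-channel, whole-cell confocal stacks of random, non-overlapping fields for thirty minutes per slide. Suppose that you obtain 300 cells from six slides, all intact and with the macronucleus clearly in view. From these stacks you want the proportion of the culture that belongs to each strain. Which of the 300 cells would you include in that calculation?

Your count depends on whether a cell's strain can be read equally well throughout the thirty minutes. The fastest-changing signal is FM4-64, which moves from the surface into internal membranes within minutes. That would matter for an uptake measurement, but your strain call rests on histone-GFP, a large, chromatin-bound pool that will not disappear in half an hour. Bleaching should be slight because the marker is bright and each field is visited once.

You might also wonder whether an untagged cell could look tagged. Food vacuoles can autofluoresce or hold fluorescent debris, but they are cytoplasmic bodies around five micrometres across, distinguishable from a macronucleus of about ten in a whole-cell stack. FM4-64 emits much further into the red and does not label chromatin. The opposite mistake, calling a cell untagged because its nucleus was missed, is ruled out by your having every macronucleus clearly in view in an intact cell.

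The population itself has little time to shift. Doubling takes roughly three hours under good conditions, so even a 20% difference in growth rate would move an even mixture by less than one percentage point during a slide. Conjugation, which could transfer tagged histone between partners, requires starvation and much longer than this preparation. The final 3% polyethylene oxide slows swimming, and random, non-overlapping fields make repeat counting unlikely to matter. By comparison, sampling 300 cells gives a 95% margin of about six percentage points near an even split, and discarding later images would only widen it.

Include all 300 cells. Score those with a GFP-positive macronucleus as tagged and the rest as untagged, then divide each count by 300. You can be confident that no exclusion is needed.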